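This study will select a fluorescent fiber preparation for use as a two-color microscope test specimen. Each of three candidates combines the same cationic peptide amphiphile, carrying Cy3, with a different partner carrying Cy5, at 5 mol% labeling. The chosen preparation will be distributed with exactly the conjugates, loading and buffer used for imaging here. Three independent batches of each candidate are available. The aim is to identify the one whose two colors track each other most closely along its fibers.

Candidates will be ranked by mean cross-correlation in their existing dye assignment. Assignment becomes a problem when labeled fibers stand in for unlabeled monomers, because exchanging Cy3 and Cy5 can change the mean and distribution of the scores. Such questions call for both assignments and for label-free measurements. Here the imaged material is itself the product, so any influence of the dyes on assembly is part of the property being selected. Reversed or unlabeled samples would describe materials that nobody will receive.

The analysis will proceed in five steps.

1. All batches will be imaged at the same age with the same settings, using sequential acquisition and avoiding saturation. Multicolor beads will be used to register the channels, and single-color fibers will be used to check bleed-through.

2. Isolated fibers will be traced on the summed channels by an analyst unaware of candidate identity. Crossings, bundles and fibers below a preset length will be excluded. Background will be subtracted before the two intensity profiles are extracted.

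3. Each fiber will receive a zero-shift normalized cross-correlation, C = Σ(g·r)/√(Σg²·Σr²), where g and r are the Cy3 and Cy5 intensities at each position after subtraction of their respective profile means. Fibers showing only one color will be counted and reported separately, since they make poor test objects.

4. Scores will be averaged within each batch, and the batch will be the unit of replication. Each candidate will be reported with its overall mean, a confidence interval based on batch means and its full per-fiber distribution.

5. The candidate with the highest mean will be selected, provided that single-color fibers are rare. If the leaders cannot be separated given batch variation, the one with fewer low-scoring fibers will be preferred.

The conclusion will apply to these labeled formulations as supplied. Any later change of dye, attachment site or loading will require new imaging.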